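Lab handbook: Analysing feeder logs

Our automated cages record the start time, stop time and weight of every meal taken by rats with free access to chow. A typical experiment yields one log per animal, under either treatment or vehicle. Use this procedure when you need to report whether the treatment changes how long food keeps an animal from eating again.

1. Estimate gut fullness after every meal, because leftovers make meal size misleading. Starting from zero after a long pause, calculate fullness = max(0, √previous − k × gap/2)² + grams eaten. Here, previous is the last meal's ending fullness, and gap is the intervening pause.
2. Use one emptying constant so groups stay comparable: k = 2√x₀/T, where x₀ grams clear in time T.
3. Fit following interval = a + b × fullness, with animal random effects, separately for light and dark. This distinguishes baseline waiting (a) from delay per gram (b), which dividing interval by meal size confuses.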